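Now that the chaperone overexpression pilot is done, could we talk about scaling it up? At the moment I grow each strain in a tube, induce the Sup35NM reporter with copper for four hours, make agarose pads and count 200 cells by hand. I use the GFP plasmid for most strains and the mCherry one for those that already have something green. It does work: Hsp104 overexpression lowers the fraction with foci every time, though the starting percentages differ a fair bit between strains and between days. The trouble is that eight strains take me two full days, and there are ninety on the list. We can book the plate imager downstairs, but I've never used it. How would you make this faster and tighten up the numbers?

I'd move to 96-well plates with fixed cells and automated counting, but replace the mCherry reporter first. Sup35NM-mCherry often stays diffuse in [PSI+] cells, probably because it is cleaved into fluorescent fragments that can't join aggregates, so some of your strain differences may come from the tag. It can show the Hsp104 effect and still undercount badly. Since some strains are already green, use Sup35NM-TagRFP-T throughout, after checking that it gives a similar fraction with foci to GFP in a known [PSI+] strain.

- Grow overnight cultures in selective medium in deep-well plates, dilute to an OD600 of about 0.1, and allow two doublings. Induce for four hours at your pilot copper concentration (50 µM is typical), using one batch of medium.
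- Fix in 4% formaldehyde for 15 minutes and wash with PBS, so the last well isn't induced longer than the first. Check once that foci survive fixation.
- Spin cells gently onto concanavalin A-coated glass-bottom plates, trying a few dilutions to get a sparse monolayer.
- Ask the imager's manager for a training session, ideally with a 60x high-aperture objective. Start with seven to nine planes, 0.6 µm apart, and enough fields for 500 cells.
- Segment with Cellpose and count spots in CellProfiler. Record brightness too, and compare cells at similar expression, since plasmid copy number affects foci and a chaperone might simply lower reporter levels.
- Split the ninety across two plates, each with about four empty-vector and four Hsp104 wells, plus a prion-free control. Trust negatives only if the known [PSI+] empty-vector wells show clear foci. Run three independent transformants on separate days, shuffle positions and normalize to each plate's empty vector. Replicate days will tighten the numbers more than extra cells will.

Start by redoing your eight pilot strains with the new reporter, setting aside the old mCherry percentages, and compare the automated scores with blind hand counts. Once they agree, allow roughly two weeks for the screen. If the imager can't resolve foci, keep the plate growth and automated analysis and acquire on your usual microscope.

Confirm hits by SDD-AGE and, if your strains allow it, colony color, since fewer visible foci needn't mean prion loss.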